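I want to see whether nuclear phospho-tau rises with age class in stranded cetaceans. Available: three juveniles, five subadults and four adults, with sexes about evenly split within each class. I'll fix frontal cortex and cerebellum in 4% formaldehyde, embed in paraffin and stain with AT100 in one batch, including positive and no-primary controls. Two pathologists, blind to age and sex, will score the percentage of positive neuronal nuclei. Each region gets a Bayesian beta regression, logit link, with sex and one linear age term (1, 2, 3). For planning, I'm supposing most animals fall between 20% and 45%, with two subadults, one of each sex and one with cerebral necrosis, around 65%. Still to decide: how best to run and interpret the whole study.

The two high subadults might appear to threaten the slope, but leverage depends on distance from the mean age score, which is 2.08. Subadults sit almost exactly there. Two values roughly 1.3 logits above the rest would shift the slope by only about 0.03 logits per class, against about 0.6 for a rise from 20% to 45%. Being one of each sex, they also barely affect the sex term. They mainly raise the intercept and widen the intervals.

Differences in the tissue matter more. One staining batch equalises reagents, but species, postmortem delay and fixation time cancel only if unrelated to age class. Nothing given suggests such an imbalance, so standardising fixation and tabulating these by class is proportionate.

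The study can run as planned, retaining all twelve animals and using weakly informative priors. For each region, report the slope, its credible interval and the individual values, with a sensitivity fit omitting the necrotic animal. Posterior predictive checks may show a subadult peak that a linear term cannot describe. A clearly positive slope supports an association between age class and nuclear AT100 staining, while a wide interval spanning zero, quite likely here, is inconclusive.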